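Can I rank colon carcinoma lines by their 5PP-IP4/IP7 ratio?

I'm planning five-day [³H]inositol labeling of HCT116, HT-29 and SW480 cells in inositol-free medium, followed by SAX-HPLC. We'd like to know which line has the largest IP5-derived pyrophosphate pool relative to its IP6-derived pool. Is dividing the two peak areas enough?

Best answer: A quick ranking could credit unidentified material to 5PP-IP4. In HCT116, removing IP6K1 and IP6K2 cuts that peak substantially without eliminating it, and a nearby minor IP5 increases. Integrate the two separately, guided by radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5. Your other lines might differ, so pair each with its own derivative lacking all expressed IP6Ks. Normalize to lipid counts and subtract null from wild type at the 5PP-IP4 position. Mark any leftover signal as unidentified, and build your ratios from the difference, calling it IP6K-dependent.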